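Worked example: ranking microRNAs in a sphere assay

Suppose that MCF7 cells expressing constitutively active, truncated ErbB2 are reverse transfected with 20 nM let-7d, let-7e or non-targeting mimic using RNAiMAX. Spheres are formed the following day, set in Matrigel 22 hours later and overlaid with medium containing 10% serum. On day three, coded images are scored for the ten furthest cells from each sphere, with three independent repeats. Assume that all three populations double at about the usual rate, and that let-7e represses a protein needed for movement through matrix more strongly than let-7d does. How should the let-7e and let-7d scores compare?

Let's follow what we add. RNAiMAX can stress cells, and mimics compete for Argonaute, but all three arms receive the same load and keep doubling normally. Serum and Matrigel supply growth factors that encourage movement, again equally, and their nucleases cannot reach mimic already inside cells.

Could the mimic fade before we score? We are about five days from transfection, or roughly three to four doublings. That dilutes it, but Argonaute-loaded strands are long-lived, and 20 nM usually sustains repression over this period. Dilution would have to erase the effect early, or act very differently on the two mimics, to change our ranking. Neither is likely.

We should also consider that the ten furthest cells may be those that took up the least mimic. If many escaped transfection and invaded independently, both scores would approach the control. However, MCF7 cells transfect efficiently with small RNAs, and their invasion depends partly on neighbours opening paths through the matrix. We would expect this to narrow the gap without removing it.

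So let-7e should give the lower score, with its furthest cells closer to the sphere than those of let-7d, and the non-targeting control should travel furthest. The difference in distance need not be proportional to the difference in repression.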